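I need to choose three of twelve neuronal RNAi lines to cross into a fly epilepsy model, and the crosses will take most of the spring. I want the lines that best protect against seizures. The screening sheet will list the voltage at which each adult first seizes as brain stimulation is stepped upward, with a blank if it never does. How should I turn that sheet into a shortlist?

A blank in such data means that a fly did not seize during one particular sequence, and its threshold need not be high. Pan-neuronal AP-2µ knockdown gives mostly non-responders on a 5–30 V ladder and mostly seizures on a 20–30 V ladder. The AP-2µ R168W mutant seizes about half the time on either. The schedule probably accounts for the gap, though that isn't settled.

If I filled the blanks with a large voltage and sorted the means, I could spend the spring on lines that look protective only after a low start. Subtracting the control wouldn't fix that, because the gap differs among genotypes.

So the sheet will only nominate candidates. For each candidate and its matched control, I'll randomize fresh flies between the two ladders in shared sessions, resting them five minutes between trains, and compare the fraction seizing by 30 V. Lines that seize more with the high start get marked as schedule-dependent, and their blanks stay blank. I'll give the crosses to lines that seize less than their controls on both ladders.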